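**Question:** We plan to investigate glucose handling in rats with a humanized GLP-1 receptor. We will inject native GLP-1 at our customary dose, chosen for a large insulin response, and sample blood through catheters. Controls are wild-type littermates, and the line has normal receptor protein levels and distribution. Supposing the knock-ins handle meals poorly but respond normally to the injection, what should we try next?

**Best answer:** Most people would suspect poor expression of the inserted gene, but your normal protein levels and distribution argue against that.

I would look at how the dose was chosen. When an input is selected to give a big effect, the output is often near its limit, and the machinery underneath can weaken considerably without moving it. In prostate cancer cells given an androgen receptor blocker, knocking down that receptor delays the formation of RNA-protein clusters under mild stress. Harsh stress conceals the delay, probably by overriding the receptor's contribution.

Your injection may be the harsh stimulus, and the GLP-1 released by a meal the mild one. You could then clear the receptor wrongly and spend months searching elsewhere. That is only a suspicion for your rats, but it does happen in mice with the humanized appetite receptor MC4R. Their response to the natural agonist α-MSH, injected into the brain, is deficient at about 40 pmol and normal at about 200 pmol.

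So titrate GLP-1 downward in wild-type littermates, in three- to fivefold steps. Compare genotypes with vehicle, the smallest dependable dose, and five times that dose, testing the genotype-by-dose interaction. A less sensitive receptor should fall short at the lower dose and recover at the higher. If both doses give maximal responses in both genotypes, go lower before clearing it.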